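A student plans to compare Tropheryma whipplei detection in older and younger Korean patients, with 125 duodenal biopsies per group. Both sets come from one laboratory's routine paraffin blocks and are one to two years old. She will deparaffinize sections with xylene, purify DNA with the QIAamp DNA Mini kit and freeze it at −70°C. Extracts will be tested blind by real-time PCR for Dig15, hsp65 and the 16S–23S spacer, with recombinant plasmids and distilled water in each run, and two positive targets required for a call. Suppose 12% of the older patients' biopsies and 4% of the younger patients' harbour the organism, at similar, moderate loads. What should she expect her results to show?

The main thing to weigh is whether paraffin blocks will give her amplifiable DNA. Formalin fragments and crosslinks DNA, and clean plasmids in separate wells would reveal neither that damage nor inhibitors in an extract. To erase the difference, though, these problems would have to push moderate loads below detection in many biopsies. Routine blocks one to two years old generally support short real-time PCR targets, while xylene, ethanol washes, thorough proteinase K digestion and column purification remove most inhibitory material. Both groups also share a laboratory and storage period, so any losses should affect them similarly. Amplicons below roughly 150 bases and a similarly sized human target would let her confirm that the negatives are informative.

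Requiring two positive targets could also cost some sensitivity, but this matters mainly near the detection limit. At moderate loads, most true positives should amplify at least two of the three.

She should therefore expect to recover approximately the true pattern, with about 15 of 125 older patients and 5 of 125 younger patients positive, perhaps missing an occasional biopsy with poor DNA or patchy colonisation. That is roughly a threefold difference, with positive plasmid controls and negative water controls. Those exact counts would give a two-sided Fisher's P of roughly 0.03, so the interval will be wide and a few cases either way could change the significance. The result would show more frequent detection in older patients, without by itself establishing Whipple's disease.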